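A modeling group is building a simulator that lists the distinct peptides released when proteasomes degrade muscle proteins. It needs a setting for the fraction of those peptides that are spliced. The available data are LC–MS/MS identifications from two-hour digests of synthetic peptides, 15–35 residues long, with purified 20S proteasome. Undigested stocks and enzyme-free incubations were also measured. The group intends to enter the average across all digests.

Start with how a fragment forms. One cut releases a fragment bearing an original end, whereas an internal fragment takes two. End fragments are therefore more plentiful and probably enter splicing preferentially.

Among N unique products, let a fraction w contain the substrate's first or last residue, in either partner. If their spliced fraction is T, they contribute NwT spliced sequences. The remainder, with spliced fraction I, contribute N(1 − w)I. Dividing the sum by N gives:

Spliced share = wT + (1 − w)I.

With starting values of T = 0.5 and I = 0.13, this becomes 0.13 + 0.37w. Lengthening adds interior without adding ends, so w and the share fall even as possible pairings multiply. The simulator should therefore use the group's measured I, since the pooled average could be two or three times too high.

Observed lists also contain digested synthesis impurities, which can resemble spliced products yet be absent without enzyme. Before estimating I, remove control products and those sharing junctions with faulty precursors in the stocks. Verify key products with an independent substrate synthesis.

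The mechanism is inferred, so check that I stays steady across lengths before extrapolating.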